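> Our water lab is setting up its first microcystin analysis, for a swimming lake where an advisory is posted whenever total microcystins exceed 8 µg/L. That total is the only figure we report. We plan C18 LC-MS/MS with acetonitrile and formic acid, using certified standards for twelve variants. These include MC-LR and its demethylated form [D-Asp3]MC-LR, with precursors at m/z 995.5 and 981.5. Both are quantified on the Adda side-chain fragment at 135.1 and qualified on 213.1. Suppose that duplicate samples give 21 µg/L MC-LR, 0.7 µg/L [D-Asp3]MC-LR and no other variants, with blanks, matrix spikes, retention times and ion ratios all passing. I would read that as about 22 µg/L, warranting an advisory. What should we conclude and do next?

For the advisory to be wrong, something would have to make water below 8 µg/L read as nearly 22, so the question is whether anything could inflate the result almost threefold.

Contamination or carryover could do it, but the blanks pass. Matrix enhancement of that size should have shown in the spikes, and a one-off preparation error would not normally repeat in duplicates. An unrelated compound would have to match the precursor, retention time and ratio of both fragments of a certified standard, which is very unlikely. A gross calibration error can escape spikes made from the same stock, but you are using certified material and nothing here points to one.

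The shared fragments deserve a moment because they are common to many microcystins and do not establish the exact variant. Could one compound be counted twice? The precursors are 14 mass units apart, which the instrument easily separates, and the retention times match their respective standards. The smaller peak could conceivably be a closely eluting isomer demethylated at another position, but that would still be a microcystin, and you report only the total. Even discarding it entirely leaves 21 µg/L. Likewise, a microcystin isomer hiding under the main peak would still belong in the sum.

What about toxin the method misses? Variants outside your twelve would go uncounted, as would toxin left inside unbroken cells. Either would make the true total higher, strengthening the case for an advisory. Those limits could matter for a result just below the threshold, but they cannot reverse this one.

None of these alternatives plausibly brings the sample under the limit, and ordinary analytical uncertainty is far smaller than the margin. I am very confident that your reading is right. The measured variants sum to 21.7 µg/L, so report about 22 µg/L total microcystins and post the advisory now, with no further confirmation needed.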